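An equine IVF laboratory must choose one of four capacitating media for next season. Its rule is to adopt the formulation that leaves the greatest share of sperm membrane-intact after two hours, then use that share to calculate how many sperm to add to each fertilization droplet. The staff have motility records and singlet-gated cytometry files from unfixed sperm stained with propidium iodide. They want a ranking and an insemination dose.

Both answers depend on which sperm get counted. Let L be the true intact fraction, and let a and b be the chances that intact and damaged sperm, respectively, arrive singly. The gate reports:

P = aL / [aL + b(1 − L)].

For a mixed population, P equals L only when a equals b. Under capacitating conditions, however, motile sperm adhere by their heads, making a smaller. Suppose L is 0.75 and a is one third of b. Then P is 0.50, and a dose calculated as target/P is 50% too large. The liveliest formulation might even rank last. Total acrosome reaction rises too, since dead sperm often have disrupted acrosomes.

The files do not reveal a/b, so new samples must be prepared with both probabilities near one. That requires disaggregation, which injures membranes, so viability must be recorded beforehand. The order follows: label with fixable viability dye, fix in 2% paraformaldehyde, disperse with 1% Triton X-100 and Accumax, and acquire.

Because swimming requires an intact membrane, P should approach or exceed total motility. Verify that before ranking or dosing.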